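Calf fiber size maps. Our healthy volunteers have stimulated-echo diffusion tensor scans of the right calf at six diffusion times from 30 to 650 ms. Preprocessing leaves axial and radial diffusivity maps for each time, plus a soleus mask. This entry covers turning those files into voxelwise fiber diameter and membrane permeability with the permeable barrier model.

1. Fit mask-averaged radial diffusivity with free diffusivity D0, membrane time τ and density ζ all unconstrained, because averaging steadies the fit.
2. Divide D0 by mean axial diffusivity above 50 ms, expecting about 0.9.
3. For mapping, fix D0 to the cohort ratio times each volunteer's axial mean. Unscaled axial diffusivity is probably too high, shrinking diameters and inflating permeability.
4. Bound τ around the regional values, typically 350–750 ms, because it trades off against ζ.
5. Compare diameter histograms with random parameter draws, which also look realistic.
6. Leave permeability uninterpreted, since D0 and the bounds largely determine it.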